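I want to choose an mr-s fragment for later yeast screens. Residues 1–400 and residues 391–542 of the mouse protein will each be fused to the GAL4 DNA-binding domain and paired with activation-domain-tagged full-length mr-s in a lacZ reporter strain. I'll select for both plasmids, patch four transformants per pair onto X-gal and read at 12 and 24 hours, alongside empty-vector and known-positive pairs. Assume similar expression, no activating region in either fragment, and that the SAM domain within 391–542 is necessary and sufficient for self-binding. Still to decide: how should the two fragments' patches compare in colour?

The 391–542 patches should turn blue, while the 1–400 patches should stay white, like the empty-vector pairs. Colour will probably be visible by 12 hours and stronger at 24, with all four transformants broadly agreeing, although it need not match the known positive in intensity.

Residues 391–542 contain the SAM domain, so this bait will bind full-length mr-s, bring the activation domain to the promoter and switch on lacZ. Residues 1–400 lack an intact SAM domain, and the ten shared residues are far too few to supply one. Similar expression means that abundance will not explain the contrast, and neither bait can activate the reporter alone.

Could binding between GAL4 fusions in yeast fail to reflect what happens in mammalian cells? That would bear on a claim about mr-s in the mouse, but this fragment is being chosen for yeast screens with the same kind of fusion and readout. Both baits also carry the same GAL4 domain, so it cannot account for their difference.

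Take 391–542 forward as the self-binding bait.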